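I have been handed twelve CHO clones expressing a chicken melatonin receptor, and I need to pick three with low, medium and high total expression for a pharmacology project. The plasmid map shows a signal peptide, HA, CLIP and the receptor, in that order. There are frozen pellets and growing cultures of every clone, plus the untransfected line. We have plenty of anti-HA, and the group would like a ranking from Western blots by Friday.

A quick anti-HA ranking could put the clone with the largest backlog of unprocessed receptor on top. On constructs built this way, anti-HA can overlook the mature, N-glycosylated form even on a denaturing gel, and that form may be most of the protein. A clone that processes receptor efficiently would look like a poor producer.

So I need an anti-SNAP antiserum that also binds CLIP. I also need to know which band is which. I will grow one clone overnight with about 6 µM tunicamycin and run it beside its untreated counterpart and untransfected CHO. On the anti-SNAP/CLIP blot, the slower, mature band should give way to a faster one, although receptor made before treatment may linger. Neither should appear in untransfected cells.

After subtracting background, I will rank by (mature + immature) / loading signal. Calculating mature / (mature + immature) will flag poor processors.

The warning rests on qualitative blots of a different receptor with one HA reagent, so mine might escape it. I will trust our anti-HA only if duplicate blots show the same bands with both antibodies.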